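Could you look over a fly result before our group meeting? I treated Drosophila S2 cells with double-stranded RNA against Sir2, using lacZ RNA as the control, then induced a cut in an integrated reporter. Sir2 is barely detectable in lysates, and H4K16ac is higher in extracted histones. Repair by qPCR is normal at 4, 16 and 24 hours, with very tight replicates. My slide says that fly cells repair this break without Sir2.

Both of your depletion checks come from bulk extracts. One break may need so little Sir2 that the surviving protein suffices, however reproducible the repair curve is.

Repeat the series, adding uncut and end-of-induction samples, and run chromatin immunoprecipitation for Sir2 and H4K16ac next to the cut. Calculate percent input minus IgG, correct the mark for total histone, and compare with lacZ cells at each time. Your claim needs clear recruitment in controls, with near-background Sir2 and persistently elevated acetylation after RNAi. For now, title the slide "Repair is unchanged at this depletion."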